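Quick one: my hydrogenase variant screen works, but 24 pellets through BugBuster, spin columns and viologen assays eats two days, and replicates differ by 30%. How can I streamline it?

I'd drop the spin columns and assay cleared lysate in plates, purifying only the hits. The scatter probably comes from uneven oxygen exposure and column recovery, so this should help both problems.

1. Grow triplicate 2 to 4 mL cultures in deep-well blocks under your usual induction conditions, with wild type and empty vector in each. Record the OD before pelleting.
2. Lyse in the block, in a glovebox if available, using 200 to 300 µL of degassed BugBuster with lysozyme and nuclease for 20 minutes. Spin sealed. Compare once against lysozyme plus freeze-thaw, since detergent can cost activity.
3. Start reactions with a multichannel from one master mix. For uptake, try 1 mM benzyl viologen under hydrogen, faintly prereduced with dithionite, and read at 600 nm. Leave plasticware anaerobic overnight, because it releases oxygen.
4. Fit the linear rates at two dilutions, subtract empty vector, and normalise to OD and that plate's wild type. Blot hits for the tag to separate better expression from better catalysis.

That should take about half a day from pellets. First, run one pooled lysate in eight wells. If those disagree, fix the assay's oxygen control or timing, and if they agree, look at growth and lysis. FeFe enzymes such as HydA1 and CpI may fade faster without fresh dithionite, so if rates fall as lysates wait, compare lysis with and without 3 mM. Dilute well before assaying, since carryover reduces viologen. Should lysate background prove too high, use magnetic affinity beads in the same plate format.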